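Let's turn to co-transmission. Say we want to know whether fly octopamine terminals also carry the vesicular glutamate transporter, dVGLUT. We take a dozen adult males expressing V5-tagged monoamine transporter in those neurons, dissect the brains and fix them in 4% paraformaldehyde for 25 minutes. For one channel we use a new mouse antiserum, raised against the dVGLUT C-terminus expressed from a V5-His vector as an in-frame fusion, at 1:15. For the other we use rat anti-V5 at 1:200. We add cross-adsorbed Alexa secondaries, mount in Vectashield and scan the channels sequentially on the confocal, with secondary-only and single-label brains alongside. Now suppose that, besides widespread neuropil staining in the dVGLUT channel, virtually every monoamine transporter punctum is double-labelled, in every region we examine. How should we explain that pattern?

An antiserum contains antibodies against the whole immunogen, including any tags. Our dVGLUT fragment was fused in frame to V5-His, so the mouse may well have made anti-V5 antibodies, and at 1:15 even a minor population could stain strongly. Our flies carry that same epitope on the monoamine transporter.

Both channels could therefore be detecting one protein. Genuine dVGLUT antibodies would explain the widespread neuropil staining, while anti-V5 antibodies would label every tagged punctum in every region, just as we see. Cross-adsorbed secondaries, sequential scanning and our controls address secondary cross-reaction and bleed-through, but cannot reveal a primary antibody binding the tag.

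We should treat the near-perfect overlap as probable V5 cross-reactivity, which leaves co-transmission undecided. To resolve it, we can pre-absorb the antiserum with an unrelated V5-His protein, or mark the terminals with a different tag, and repeat the staining. Only overlap that survives this, and disappears when we knock down dVGLUT in those neurons, would show that the terminals carry both transporters.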